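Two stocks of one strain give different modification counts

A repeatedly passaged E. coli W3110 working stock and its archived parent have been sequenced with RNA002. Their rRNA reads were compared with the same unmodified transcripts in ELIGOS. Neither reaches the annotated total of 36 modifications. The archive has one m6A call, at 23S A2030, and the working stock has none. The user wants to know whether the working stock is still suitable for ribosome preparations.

The working stock may have reduced RlmJ methylation. It is tempting to blame unreliable m6A detection, since even the archive lacks A1618. However, detectability belongs to the individual site. Wild type routinely yields A2030 while giving no call for m6A1618, m4Cm1402 or the three m5C residues. Reports from different laboratories are mixed, so verify that A2030 is reproducibly called in your archive.

1. Make sure that both stocks had identical basecalling and thresholds.
2. Record sites absent from both as undetermined.
3. Check coverage and calls within about five nucleotides of A2030. Obtain more reads if coverage is thin.
4. Look at the working stock's error rate there. If it matches the archive's, suspect a threshold artefact. If it matches the transcript's, loss is supported. A value in between suggests partial methylation.
5. If the rate has dropped, sequence rlmJ and its promoter, and test A2030 by SELECT or oligonucleotide mass spectrometry. Total nucleoside analysis cannot distinguish the two m6A sites.

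Prepare ribosomes from the archive until the difference is explained.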